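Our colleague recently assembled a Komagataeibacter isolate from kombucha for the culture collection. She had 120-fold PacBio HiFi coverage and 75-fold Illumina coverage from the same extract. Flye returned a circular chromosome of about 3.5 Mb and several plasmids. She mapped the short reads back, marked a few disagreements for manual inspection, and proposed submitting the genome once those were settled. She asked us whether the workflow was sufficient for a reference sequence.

The point to consider in review is whether errors could be hiding where her short reads cannot expose them. That is a real concern for assemblies built from R9.4.1 nanopore and Illumina data. There, short-read polishing alone can leave dozens of errors, probably because many lie in repeats, and it pays to run medaka before NextPolish even when the intermediate looks worse.

Her long reads, however, are HiFi. They are accurate as well as long, so Flye has already built the repeat copies from high-quality reads anchored in the flanking sequence. Medaka is trained on nanopore errors and has no place in this dataset. Her routine approach is right, and she can complete it as follows.

1. Confirm in the log that Flye ran in HiFi mode and completed its own polishing step.
2. Map both read sets to the assembly. Look for abrupt changes in depth or clusters of clipped reads, and confirm that long reads cross each circular join.
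3. Inspect every marked site in both alignments. Change a base only where confidently placed reads clearly support the change. Homopolymers deserve attention because the few errors left in HiFi assemblies often occur there.
4. Within repeats, keep the base supported by anchored HiFi reads. Illumina reads with low mapping quality may belong to another copy and should not overrule them.
5. If anything was edited, map the reads again to verify that the disagreement has gone. Record the edits and software versions, and submit the genome.

We approved the workflow as she proposed it, with no additional polishing stage.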